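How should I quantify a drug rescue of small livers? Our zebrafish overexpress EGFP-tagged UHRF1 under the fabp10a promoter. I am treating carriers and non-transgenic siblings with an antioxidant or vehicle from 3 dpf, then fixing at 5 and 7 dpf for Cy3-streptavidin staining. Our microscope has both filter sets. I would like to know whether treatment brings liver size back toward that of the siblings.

Most people would outline the streptavidin signal in all four groups, but that confuses liver size with hepatocyte condition. The stain reports endogenous biotin, and it vanishes from UHRF1 livers between your two ages while persisting in siblings. A drug that merely preserved staining would look as though it restored growth.

Compare treated and vehicle carriers by EGFP throughout. Don't bleach with peroxide, and use anti-GFP if fixation or methanol destroys the fluorescence.

Siblings have only Cy3, so that comparison needs a bridge. Using double-labeled 5 dpf carriers, draw each left lobe separately in each color, omitting yolk and gut. Take d = ln(EGFP area / Cy3 area). Accept mixed labels if d is independent of size and the confidence limits of exp(mean d) depart from one by much less than the rescue you seek. If not, breed an independent reporter into both genotypes or cut sections.

Evidence for this is limited, and EGFP may miss silenced tissue, so confirm some 7 dpf outlines anatomically. State each group's label, and score staining loss separately from projected area.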